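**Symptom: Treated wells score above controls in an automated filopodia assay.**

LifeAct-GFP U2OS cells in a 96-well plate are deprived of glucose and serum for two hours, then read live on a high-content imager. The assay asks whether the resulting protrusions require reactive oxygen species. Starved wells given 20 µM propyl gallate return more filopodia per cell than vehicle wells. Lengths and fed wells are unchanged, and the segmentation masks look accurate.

Rebuild the plate around catalase, which destroys H₂O₂. The high scores are probably real. Propyl gallate can behave like superoxide dismutase, converting poorly permeant superoxide outside starved cells into peroxide that enters and signals. Its failure to inhibit therefore cannot exclude ROS, and substituting Tempol could repeat the problem.

Lay out these two-hour treatments with equal ethanol in every well:

1. Assign starved wells to vehicle, 60 µg/mL catalase, or heat-inactivated catalase. This comparison matters most.
2. Assign fed wells to vehicle, 0.2 mM H₂O₂, or propyl gallate.
3. Give further starved wells propyl gallate, alone or with catalase.

For each independent plate, use mean counts to calculate the fraction inhibited: (starved − starved with catalase) / (starved − fed).

Extracellular H₂O₂ is implicated if active catalase blocks induction and peroxide reproduces it. Loss of the extra filopodia in the combined wells strengthens the case. If catalase does nothing, intracellular ROS remain possible. Evidence for the enhancement is limited to one cell line at one dose, so establish its size on your own plates.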